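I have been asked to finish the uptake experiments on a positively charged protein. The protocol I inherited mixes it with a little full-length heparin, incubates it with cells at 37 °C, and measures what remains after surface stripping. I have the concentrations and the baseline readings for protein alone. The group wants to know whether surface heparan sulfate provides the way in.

With so little heparin, my protein may outnumber the available sites. Long chains could then clump it and lift uptake severalfold, probably by endocytosis, although low doses sometimes inhibit too. I cannot assume either outcome.

I'll divide protein molarity by chain molarity and compare that with each chain's capacity, roughly its charge magnitude over the protein's. Then I'll test doses on both sides, reaching a third of capacity or less, where blocking should prevail. If clumps explain a rise, I expect inhibition at 4 °C and no boost from fragments too short to aggregate it.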